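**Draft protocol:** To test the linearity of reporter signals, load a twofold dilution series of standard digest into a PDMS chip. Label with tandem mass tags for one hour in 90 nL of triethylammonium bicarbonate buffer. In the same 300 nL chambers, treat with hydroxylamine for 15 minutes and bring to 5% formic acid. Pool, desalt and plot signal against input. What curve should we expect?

**Comments:** The finishing steps come unchanged from a different kind of vessel. Compatibility doesn't always travel with a recipe, because the new walls may react and small passages block easily.

Any chamber that empties incompletely here will put its point below the expected straight line, and you might blame the spectrometer.

Hydroxylamine followed by formic acid creates that risk: in PDMS it can generate bubbles and darken channels, for reasons not yet established. Tris avoids this with the same buffer and acid. Revise as follows.

1. After labeling, add 30 nL of 200 mM Tris, pH 8.
2. Shake for an hour, since mixing alone can take 20 minutes.
3. Add 120 nL of 10% formic acid, giving 240 nL at 5%.
4. Confirm that the chambers are still clear, then pool and desalt on C18.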